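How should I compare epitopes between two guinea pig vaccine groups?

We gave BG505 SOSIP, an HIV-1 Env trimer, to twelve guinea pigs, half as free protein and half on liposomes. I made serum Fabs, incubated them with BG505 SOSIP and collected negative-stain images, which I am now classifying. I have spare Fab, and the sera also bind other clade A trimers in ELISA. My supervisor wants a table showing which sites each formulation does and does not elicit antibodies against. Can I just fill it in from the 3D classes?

Best answer: Before filling in any negatives, map all twelve animals on a second, related trimer and combine the two sets of maps.

Although BG505 raised these antibodies, imaging on BG505 alone can miss some, particularly at conserved gp41 sites such as the fusion peptide. A whole group can look negative at a site that some of its members target. The missed antibodies are probably subdominant, and another strain may expose them because strain-specific binders drop away or fewer trimers fall apart. Neither explanation has been tested.

1. Pick a stable, native-like trimer that your guinea pigs never received. One of your ELISA-positive clade A proteins should suit, provided it conserves the sites you care about. Around 85% amino acid similarity is workable, though nobody knows the optimum.
2. Divide each animal's Fab between the probes, in separate tubes. Incubate 15 µg trimer with 0.5–1 mg Fab overnight, then run size exclusion. Keep probes and conditions identical across groups, with similar particle counts.
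3. Record epitopes and trimer disassembly for each animal on each probe. Everything seen on either trimer goes into that animal's minimum repertoire. Keep BG505, since the other strain can miss apex and other gp120 responses.
4. Compare liposomes with free protein on each probe and on the combined list. A gap that closes with the second trimer may reflect dominance or detectability, so do not attribute it to a failure to elicit antibodies.
5. If a serum neutralizes another strain, map it on that strain's trimer too, and check any assignment against epitope-mutant pseudoviruses. The map may show only base antibodies.

Back up important blanks with competition or epitope-mutant binding assays, and label them "not detected with these probes." The evidence is too thin to predict how much you will gain. Repeating the BG505 complex will help separate a probe effect from sampling variation, and if the second trimer adds sites, consider a third.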